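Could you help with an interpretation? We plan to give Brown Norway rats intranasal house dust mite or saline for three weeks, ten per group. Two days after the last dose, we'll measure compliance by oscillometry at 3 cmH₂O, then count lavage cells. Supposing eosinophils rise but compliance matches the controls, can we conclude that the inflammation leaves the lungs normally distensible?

Your conclusion covers the lung's whole capacity, while your measurement only nudges it around one resting point. Systems that respond nonlinearly can answer a nudge alike and still differ greatly when driven from empty to full. Starting them at equal pressure doesn't ensure that they hold equal volumes, either.

Your oscillations would sample a sliver of each rat's pressure–volume curve, on top of an unknown amount of air. You could therefore underestimate a deficit and call impaired lungs healthy.

In mite-exposed mice, compliance is only about 3% lower by oscillometry and 6% lower by partial loops, yet about 35% lower by full-range loops from degassed lungs, probably because those all begin at the same volume. For rats this is a suspicion, which a pilot using both measurements would settle. After oscillometry, under deep terminal anesthesia, ventilate with pure oxygen and occlude the airway until the gas is absorbed. The mouse convention is about five minutes each, followed by slow inflation to 40 cmH₂O and deflation to −10, but confirm the settings for rats. Compare slopes on the linear part of the deflation limb. Until then, write only that small-amplitude measurements detected no difference and that a substantial full-range deficit remains possible.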